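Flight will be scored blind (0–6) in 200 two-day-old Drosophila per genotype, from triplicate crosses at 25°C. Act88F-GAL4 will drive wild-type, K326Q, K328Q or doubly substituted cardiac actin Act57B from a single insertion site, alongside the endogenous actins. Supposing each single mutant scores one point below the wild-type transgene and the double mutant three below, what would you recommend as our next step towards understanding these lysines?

Let's put the losses on the board: one point, one point, and three for the double mutant, where simple addition predicts two. It is tempting to call that cooperation between the lysines, but flight scores are ordinal and flight has mechanical thresholds. Two independent molecular defects could easily produce that extra point. We can say that both substitutions matter and that the double is worse, without yet claiming synergy.

Could we just be seeing the cost of putting cardiac actin into flight muscle? The isoforms are very similar, and our wild-type transgene carries that same cost, with the same driver and insertion site. It would obscure the comparison if those controls could barely fly, but a three-point drop means they score at least three. Isoform mismatch alone therefore cannot explain the differences.

Now let's sketch the filament. K326 and K328 contact acidic residues on tropomyosin, helping to hold it where it blocks myosin at rest. Each glutamine removes a positive charge, so our likeliest explanation is weakened inhibition, with excess force damaging the fibres. This region also contributes to myosin binding, however, so weak contraction is an alternative that flight scores cannot distinguish.

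Our next step should be to examine the indirect flight muscles of all four genotypes by polarised light and phalloidin staining, in late pupae, newly eclosed flies and two-day-old adults. We expect fibres that form and then bunch or tear, most severely in the double mutant. If we see that, we reduce myosin force genetically, for example with a headless myosin background, and score rescue of structure, since those flies cannot report rescue by flying. Rescue would support a role for these lysines in restraining actomyosin activity. If the fibres are intact, we move to skinned-fibre mechanics to distinguish increased resting activity or calcium sensitivity from reduced power.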